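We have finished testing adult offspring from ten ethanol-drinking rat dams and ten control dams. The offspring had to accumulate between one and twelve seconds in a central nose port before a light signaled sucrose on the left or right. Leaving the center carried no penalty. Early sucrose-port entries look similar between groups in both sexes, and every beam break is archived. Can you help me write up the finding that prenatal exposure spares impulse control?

So far, you can say only that completed premature responses did not detectably differ. An exposed rat might repeatedly start toward the sucrose and turn back without adding anything to your score. Canceled responses are roughly two to seven times as frequent as completed ones and can reveal an impairment that those miss.

Before writing, reopen the archive and label every exit before the light. A prompt return with no sucrose-port visit is a premature initiation, while reaching a sucrose port before the cue is a false alarm. Set duration limits blind to exposure to remove beam flicker and long absences.

Calculate each measure as events per trial for every rat, keeping repeated events and omitting correction trials. Separate short from long holds at a boundary chosen beforehand, such as four seconds, because a deficit is likeliest to show when waiting is hard. Model exposure, hold length and their interaction, accounting for sex, litter and repeated observations.

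Base your conclusion on both measures. If initiations rise, acknowledge that hyperactivity could contribute.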